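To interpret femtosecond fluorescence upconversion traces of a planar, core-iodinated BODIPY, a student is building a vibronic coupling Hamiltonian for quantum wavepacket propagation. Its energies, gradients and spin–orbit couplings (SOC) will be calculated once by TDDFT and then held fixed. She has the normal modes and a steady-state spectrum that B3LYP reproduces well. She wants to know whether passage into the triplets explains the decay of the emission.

**1. Which step matters most in setting up the model?**

She must find the high iodine lone-pair (nπ*) and C–I antibonding (πσ*, nσ*) states and require her functional to place them properly. She starts with an ADC(2) calculation of roughly ten states of each spin at the ground-state minimum, extending it until each iodine's nπ* states and the lowest σ* states are present.

Strong SOC needs a change between perpendicular p orbitals on one iodine. Two ππ* states lack this and couple by a few cm⁻¹, while an nπ*–ππ* pair can reach hundreds or more. B3LYP can get the bright band right yet sink the charge-transfer nπ* states from about 2 eV above S1 to half that. By (SOC/gap)², their mixing roughly quadruples, and a wavepacket inherits this error just as hopping trajectories would.

**2. How does she pick the functional?**

She repeats the calculation with several candidates, including hybrids near 50% exact exchange such as BHLYP and M06-2X. The triple-zeta basis and iodine pseudopotential stay fixed, and she applies Tamm–Dancoff if the model's parameters will use it.

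After aligning states by orbital character, she records energies, ordering, SOC and Λ = Σ c_ia² ∫|φ_i||φ_a| dr, where c_ia is the normalized amplitude from orbital i to a. Charge transfer is likely below 0.3. Typical nπ* states give 0.15–0.2 and have almost equal singlet and triplet energies, whereas ππ* states give 0.45–0.75.

Candidates that seriously underestimate nπ* or σ* energies are eliminated, and the remainder are ranked on order and energy in both spin manifolds. An S1 too high by 0.4 eV or more is tolerable, since B3LYP can supply the absorption separately.

**3. What goes into the Hamiltonian, and how is it checked?**

It includes every strongly coupled high state in her table. She checks energies and SOC toward the excited-state minimum, ideally against ADC(2), and along out-of-plane bends. Bending increases ππ* couplings, so constant SOC values may prove inadequate. Experience covers few dyes and does not establish how the functional affects crossing times, so she should build a second model with the runner-up and compare the decays.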